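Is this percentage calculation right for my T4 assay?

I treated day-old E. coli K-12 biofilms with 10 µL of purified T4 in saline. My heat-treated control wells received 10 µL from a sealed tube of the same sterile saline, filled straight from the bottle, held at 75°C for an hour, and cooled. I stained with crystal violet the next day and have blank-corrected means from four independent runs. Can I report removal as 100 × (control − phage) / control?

Best answer: Crystal violet readings reflect the material left attached after rinsing, so your percentage depends on what happened in the control wells as much as in the treated ones. Trouble can arise when controls receive heat-inactivated phage stock. That material can increase biofilm, making removal look greater and masking stimulation. Labs report mixed results on this, so anyone using heated stock should check it as a separate treatment against an equal volume of plain medium or diluent.

Your control tube, however, was filled from the saline bottle. It never contained phage or lysate, and saline that has been warmed in a sealed tube and cooled is still plain saline. You already have a baseline matched for volume and diluent.

So yes, use your formula. Calculate 100 × (control − phage) / control within each run, then report the mean and spread of the four values. Describe the result as the reduction in attached biomass relative to saline-treated wells, and state the exposure time. You need no extra group or correction to support that statement.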